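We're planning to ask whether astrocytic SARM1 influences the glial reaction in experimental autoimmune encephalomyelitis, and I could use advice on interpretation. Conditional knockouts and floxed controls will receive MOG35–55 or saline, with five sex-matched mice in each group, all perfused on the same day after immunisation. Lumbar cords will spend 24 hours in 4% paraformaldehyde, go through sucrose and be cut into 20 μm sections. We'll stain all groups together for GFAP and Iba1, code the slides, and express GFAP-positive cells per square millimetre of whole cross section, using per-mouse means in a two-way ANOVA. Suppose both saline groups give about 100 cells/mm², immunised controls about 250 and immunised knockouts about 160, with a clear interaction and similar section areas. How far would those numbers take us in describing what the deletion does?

Your numbers give an EAE-associated rise of 150 cells/mm² in controls and 60 in knockouts, from the same baseline. Similar section areas make swelling or shrinkage an unlikely explanation.

One concern is that GFAP reveals astrocytes incompletely, especially in resting grey matter, so cells become countable as they upregulate it and enlarge. That would matter greatly for a claim about total astrocyte number or proliferation. For your question, becoming GFAP-positive is itself part of the glial reaction. To create a false difference, counting would have to miss about a third more of the equally reactive cells in knockouts. With shared staining, coded slides, whole sections and matching saline values, that is unlikely. Merging of cells in dense lesions would, if anything, undercount the more reactive controls.

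The other consideration is that knockouts might have milder disease or later onset, leaving astrocytes less injury to respond to on that day. This is quite plausible, but it would be a route by which the deletion reduces the reaction, and would leave the observation intact.

You could therefore say that the deletion blunts the EAE-induced increase in GFAP-positive cell density in lumbar cord by about 60%, with no evident baseline effect, consistent with reduced reactive astrogliosis at that time point. Immunised knockouts sit 36% below immunised controls, and the interaction supports the difference in response. The counts alone do not establish reduced proliferation, a direct effect within astrocytes or neurological protection, and any microglial or macrophage claim must come from the Iba1 analysis.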